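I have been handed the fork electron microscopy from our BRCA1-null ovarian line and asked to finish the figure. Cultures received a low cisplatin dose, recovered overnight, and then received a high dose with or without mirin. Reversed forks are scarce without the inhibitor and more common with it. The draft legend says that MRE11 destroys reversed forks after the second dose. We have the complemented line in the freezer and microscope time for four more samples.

Can I defend that legend? The first dose may have raised PRIMPOL repriming, leaving few reversed forks to destroy. Mirin also suppresses detectable gaps and might steer those forks toward reversal. That is unproven, but it means either explanation could give this rescue.

I need to see degradation independently. I'll label matching cultures with IdU for 20 minutes, then CldU plus cisplatin for 60, and measure IdU on two-color fibers. The high dose alone is my positive control and should give roughly 30% shortening that mirin prevents.

My four microscope samples will contain no mirin: null and complemented cells, each challenged with and without the pre-dose. Complemented cells protect reversed forks, so a drop there points to reduced formation. It may be modest, so I must request time for replicates. I'll score internal daughter-arm gaps throughout.

If pre-dosed null cells show mirin-sensitive shortening, the legend stands. Intact tracts, extra gaps and less reversal in complemented cells would favor suppressed formation, although fibers miss short resection. For now, I'll write "reversal frequency is mirin-sensitive."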